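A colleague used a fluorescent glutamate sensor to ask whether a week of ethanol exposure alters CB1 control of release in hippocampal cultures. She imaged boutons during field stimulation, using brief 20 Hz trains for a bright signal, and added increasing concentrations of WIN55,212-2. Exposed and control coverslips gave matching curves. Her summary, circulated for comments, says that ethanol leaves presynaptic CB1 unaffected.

The only agonist used was WIN, which has high efficacy. Its EC50 and maximum can remain normal while endocannabinoid signaling is nearly lost, probably owing to spare receptors. Reading release optically does not remove that problem.

She should image sister coverslips with 2-AG, starting at 0.1–10 µM and continuing to a plateau, and with the partial agonist THC at 0.01–1 µM. She should also replace the trains with single stimuli at 0.1 Hz, because rapid stimulation weakens partial agonist inhibition. She can then compute 100 × (1 − drug amplitude/baseline amplitude) from the fluorescence transients and compare logistic EC50s and maxima.

Weaker responses to both would show reduced CB1 function, though not fewer receptors. Submaximal 2-AG with 1 µM JZL184 would address faster breakdown, and the A1 agonists capadenoson (30 nM) and cyclopentyladenosine (10 nM) would address specificity.

The evidence is sparse and inconsistent across labs, so she should check it by repeating WIN under the new conditions. For now, her summary can say only that WIN responses were unchanged.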